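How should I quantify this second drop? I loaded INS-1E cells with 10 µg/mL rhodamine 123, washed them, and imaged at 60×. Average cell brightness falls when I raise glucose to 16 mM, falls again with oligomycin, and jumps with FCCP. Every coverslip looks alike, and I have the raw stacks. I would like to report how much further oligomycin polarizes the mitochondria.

Your trace adds cytosolic light to much brighter mitochondrial light, which quenching supposedly holds constant. Oligomycin can dim the mitochondria themselves, producing a repeatable drop without hyperpolarization, even when FCCP behaves normally.

Spatially high-pass filter your stacks, make a maximum projection over time, and outline nuclear areas that mitochondria never enter. Measure these in the unfiltered, background-subtracted frames and divide by baseline. They follow cytosolic dye, so a fall indicates hyperpolarization, and FCCP should raise them. Plot the filtered mitochondrial signal alongside. If it drops while nuclei stay flat, your second step is not evidence of hyperpolarization.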